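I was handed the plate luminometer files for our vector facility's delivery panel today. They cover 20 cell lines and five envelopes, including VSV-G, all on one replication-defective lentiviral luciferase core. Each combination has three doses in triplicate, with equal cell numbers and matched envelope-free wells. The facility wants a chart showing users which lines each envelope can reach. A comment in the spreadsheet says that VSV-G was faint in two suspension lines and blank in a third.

Ordinarily I would discard control failures and divide by VSV-G, but that assumes VSV-G enters everything equally. These three lines might handle the core perfectly well and merely resist that envelope. I would lose the blank line and inflate the faint ones.

So I need to look across all five envelopes first. If any reproducibly beats that line's envelope-free wells, the core works and the line stays. If none does, I will request a later reading and mark it unresolved, since only a separate entry assay could locate the block. A lone positive needs antibody blocking or receptor knockdown.

Light output is not a fraction of infected cells, so I will skip any Poisson correction. Within the linear dose range, I will use T = (signal − background)/stock volume, then chart log10(T_line/T_reference) for the same stock on one susceptible line. VSV-G gets its own column, and nondetections get upper bounds.

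These scores still include differences in luciferase expression. I am also extrapolating from limited evidence with VSV cores, so I will check suspected blocks with a fusion assay.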